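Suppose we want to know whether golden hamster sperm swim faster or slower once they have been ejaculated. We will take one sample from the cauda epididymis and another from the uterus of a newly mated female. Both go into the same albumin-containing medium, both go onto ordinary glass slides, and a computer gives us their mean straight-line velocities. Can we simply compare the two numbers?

A quick comparison could mistake tethering for slowness. In mice, most fresh uterine sperm stick to glass by their heads despite albumin, dragging average velocity down, while epididymal sperm seldom do. My own guess is that gland secretions alter their surface. Hamsters may behave similarly, so dry 0.5% agarose onto slides and coverslips overnight. Divide a fresh uterine sample between coated and plain chambers of equal depth, count anchored heads among roughly 200 motile cells apiece, and check that beating stays as strong. Then compare both sources on one surface that leaves nearly all cells free.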